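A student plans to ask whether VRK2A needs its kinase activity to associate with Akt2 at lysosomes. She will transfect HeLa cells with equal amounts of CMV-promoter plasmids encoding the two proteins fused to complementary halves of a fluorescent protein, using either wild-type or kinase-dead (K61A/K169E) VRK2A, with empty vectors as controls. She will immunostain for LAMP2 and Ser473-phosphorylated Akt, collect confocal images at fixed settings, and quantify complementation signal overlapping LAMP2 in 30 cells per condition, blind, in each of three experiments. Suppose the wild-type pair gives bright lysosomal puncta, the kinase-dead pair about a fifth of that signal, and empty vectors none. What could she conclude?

Let's follow the signal from plasmid to puncta. Each fusion must be made, fold, meet its partner and mature into a fluorophore beside LAMP2. Equal DNA does not guarantee equal protein, so we should ask whether the mutant is simply scarcer. If signal tracks abundance, we would need roughly a fivefold shortfall. Two substitutions could destabilise the kinase, but with the same strong promoter and an unchanged membrane anchor, a modest difference is more likely. Complementation also traps complexes almost irreversibly, which tends to compress differences. Expression is therefore unlikely to explain the whole drop, and a routine blot of both fusions would confirm that.

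Next we ask where the missing complexes could be. VRK2A sits largely on the endoplasmic reticulum, so the mutant might still bind Akt2 there without appearing at lysosomes. That would change the mechanism, but lysosomal association would still be reduced. We can check whole-cell fluorescence in the same images.

She can conclude that the kinase-dead mutant forms much less complex with Akt2 at lysosomes, supporting a role for VRK2A kinase activity in efficient association there. We should stop short of claiming an absolute requirement or direct phosphorylation of Akt2. The remaining fifth could be weak binding or spontaneous fragment assembly, which empty vectors do not measure well.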